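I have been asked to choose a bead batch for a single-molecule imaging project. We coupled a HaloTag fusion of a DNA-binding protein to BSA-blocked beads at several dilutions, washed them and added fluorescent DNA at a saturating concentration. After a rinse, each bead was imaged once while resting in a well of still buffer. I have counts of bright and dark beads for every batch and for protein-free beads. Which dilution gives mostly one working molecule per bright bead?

My first question is whether one observation is enough to call a bead active. In a force assay it would not be. Even with covalent coupling and blocking, a bead can bind once and never again, probably because load pulls an adsorbed molecule off its surface. There I would test ligand-free beads incubated with the full fusion and require repeated binding.

But these beads sat in still buffer, and nothing pulled on the protein. A working molecule makes its bead bright however it is attached, and it belongs in the count I was asked for. I also have no rupture lifetimes for a weak anchor to shorten. The ordinary calculation will do.

I will set the brightness threshold from the protein-free beads and take f as bright beads over all beads. Mean occupancy is λ = −ln(1 − f), and the share of bright beads with several working molecules is 1 − λexp(−λ)/f. I will pick the batch nearest f = 0.1, where about 95% of bright beads should carry just one binding unit.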